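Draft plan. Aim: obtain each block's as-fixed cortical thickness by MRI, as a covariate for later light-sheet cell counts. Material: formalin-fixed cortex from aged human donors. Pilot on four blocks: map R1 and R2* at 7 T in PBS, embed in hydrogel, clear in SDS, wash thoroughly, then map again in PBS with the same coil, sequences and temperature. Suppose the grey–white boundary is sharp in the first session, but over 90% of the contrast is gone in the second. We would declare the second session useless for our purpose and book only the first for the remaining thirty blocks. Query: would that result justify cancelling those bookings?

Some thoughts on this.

I first want to know whether such a loss would be real or a failed scan. Grey and white matter differ in R1 and R2* largely because of myelin and iron. SDS removes the lipid membranes, and clearing may also remove or redistribute iron, so a collapse in contrast is physically reasonable. Matching the coil, sequences, buffer and temperature makes an instrumental explanation unlikely, and thorough washing makes residual detergent a poor candidate.

Could the blocks be distorting the first measurement? Fixed tissue leaches formalin into PBS, which shifts relaxation rates over time. That would matter for absolute rates, but thickness depends on where the boundary lies, and here it is sharp. Aged cortex can carry substantial iron, yet the R1 map offers a view of the boundary less sensitive to it than R2*.

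Next I wonder whether the second session supplies something else that is needed. Blocks swell during clearing, perhaps unequally, which matters when converting counts to densities. However, the requested covariate is thickness as fixed, and that is recorded before any swelling. A second scan in PBS would not even reliably give the dimensions during light-sheet imaging, since refractive index matching can change them again. Residual contrast might reveal incomplete clearing, but that is a separate purpose, and the optical images will show it more directly.

Four blocks is a small pilot, though even if some later blocks kept more contrast, their second scans would still describe processed tissue. I am confident that the result would justify cancelling the second sessions. Scan the remaining thirty once, before embedding, as proposed.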